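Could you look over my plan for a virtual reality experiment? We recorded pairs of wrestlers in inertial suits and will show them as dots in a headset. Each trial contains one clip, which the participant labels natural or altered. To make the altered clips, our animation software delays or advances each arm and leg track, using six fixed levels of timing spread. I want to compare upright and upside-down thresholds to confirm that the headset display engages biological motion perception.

Change the altered clips before collecting data. Sliding complete limb tracks leaves each limb looking plausibly human, and tends to give equal thresholds in both orientations.

1. Export individual joint positions, keeping three limbs of three joints in every figure.
2. For each altered figure, draw three offsets within the chosen spread.
3. Deal those same offsets to the joints of every limb in a newly randomized order.
4. Divide inverted by upright thresholds, expecting about two.

That expectation is untested in headsets, so pilot this alongside your whole-limb version.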